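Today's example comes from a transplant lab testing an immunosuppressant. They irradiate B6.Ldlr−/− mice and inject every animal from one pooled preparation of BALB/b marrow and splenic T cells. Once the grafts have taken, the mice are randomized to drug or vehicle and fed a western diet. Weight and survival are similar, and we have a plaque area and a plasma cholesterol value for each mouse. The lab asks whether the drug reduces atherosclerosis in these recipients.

The detail a transplant immunologist would pick out is that single pool of cells. Both arms have blood systems with identical genetics.

Why does she look for that? Plaque macrophages come from the graft. If you give one arm cells from resistant BALB/b mice and the other cells from susceptible B6 mice, the inherited difference can apparently hide the harm done by alloreactive T cells, or even make it look like a benefit. You would then need the same marrow with and without T cells. Labs have had mixed results on this, so if you ever use two donors, check by comparing recipients of each marrow alone.

Here, though, the donor never changes, and randomization decides who gets the drug. So do the ordinary thing. Subtract mean plaque area on vehicle from mean plaque area on drug, give a confidence interval, and report cholesterol alongside. If plaque is convincingly lower, the drug reduces atherosclerosis in these recipients. How it does so is a separate question, but the one they asked needs no extra groups.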